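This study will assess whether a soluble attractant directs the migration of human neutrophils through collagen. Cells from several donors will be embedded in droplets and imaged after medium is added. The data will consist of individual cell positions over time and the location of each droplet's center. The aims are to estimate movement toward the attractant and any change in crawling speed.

**Conditions.** Each donor's cells will receive one attractant concentration in the medium only (gradient), gel only (reversed) or both (uniform), or no attractant (baseline). Tracking will cover the first 20 minutes with identical frame intervals.

**Primary analysis.** Outward velocity is the mean change in distance from the center per unit time. Direction will be judged against baseline and reversed droplets. Uniform droplets will be compared with baseline for speed, and their drift reported separately.

**Rationale.** Neutrophils drift slightly outward under uniform IL-8 or fMLP, so routine subtraction could obscure weak chemotaxis. It remains undetermined whether this reflects an adsorption-generated gradient or a bias warranting subtraction. The present design is feasible but has no proven accuracy advantage.

**Decision rules.** If drift is consistently negligible beside the gradient response within donors, it will be subtracted. Otherwise, we will report gradient minus baseline, potentially too high, and gradient minus uniform, potentially too low. A gradient response clearly above the drift at similar speeds will establish chemotaxis. A conclusion that depends on the control will require consistent inward movement in reversed droplets, failing which it will be reported as unresolved.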